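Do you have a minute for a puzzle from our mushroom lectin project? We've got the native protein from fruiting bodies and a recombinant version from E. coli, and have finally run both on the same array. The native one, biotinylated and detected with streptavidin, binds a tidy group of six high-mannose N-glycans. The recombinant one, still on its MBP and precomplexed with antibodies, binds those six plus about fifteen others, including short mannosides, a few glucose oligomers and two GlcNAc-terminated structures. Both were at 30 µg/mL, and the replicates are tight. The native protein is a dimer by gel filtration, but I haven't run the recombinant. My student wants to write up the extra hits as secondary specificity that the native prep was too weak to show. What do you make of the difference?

My best bet is that the extra hits come from avidity. Precomplexing gathers several lectin molecules into one cluster, which can hold on to glycans that a dimer loses during washing. Short mannosides, glucose oligomers and terminal GlcNAc are all plausible weak ligands for a mannose-binding site. So your student may be seeing real recognition, but I wouldn't call it secondary specificity when protein source and detection have both changed.

There are three other possibilities, in the order I'd consider them:

- The tag or antibodies may be binding. MBP is the prime suspect for the glucose oligomers if they are malto- or isomalto-oligosaccharides. Run MBP alone, identically precomplexed, and the antibodies alone. To block MBP, use 10 mM maltotriose during binding and try 1 mM in the washes, checking that this clears the MBP control. Maltose binds less tightly and can leave maltodextrin signals even at 10 mM. Maltotriose may also compete for your lectin, so only removing the tag will settle whether it binds those glucans too.
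- The fusion may form soluble aggregates, adding further avidity. Run it on gel filtration and use the peak at the expected size, avoiding the void.
- The native prep may have lost activity during biotinylation. Compare labelled and unlabelled material by haemagglutination or mannan binding, and if necessary relabel lightly with mannose present to protect the site.

The quickest test is one slide carrying those tag and antibody controls alongside the fusion with and without precomplexing, and the native protein with and without streptavidin precomplexing. If the extras follow clustering in both preps, you have your answer. Include a well with 100 mM methyl alpha-mannoside, which should remove anything bound through the mannose site.

For the paper, I'd cleave off the MBP, confirm that the lectin is dimeric, and biotinylate it like the native protein. Compare them at about 0.3, 3, 30 and 100 µg/mL. If cleavage makes it precipitate, biotinylate the fusion and match molar concentrations, since much of its mass is MBP. Any extras that persist deserve a solution measurement, such as ITC. Those seen only after clustering can be reported as weak binding under multivalent conditions.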